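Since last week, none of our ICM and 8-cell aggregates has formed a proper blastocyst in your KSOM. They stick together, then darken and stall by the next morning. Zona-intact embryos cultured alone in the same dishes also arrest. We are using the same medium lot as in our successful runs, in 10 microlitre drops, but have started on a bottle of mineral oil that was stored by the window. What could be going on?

The oil is much the likeliest cause. Sunlight generates peroxides in mineral oil, which pass into small drops and kill embryos. Since intact embryos also arrest, the problem is in the culture system rather than your ICM isolation or aggregation. Switch to unopened, embryo-tested oil stored cool and dark, and discard any dishes made with the suspect bottle. Washing it is not a dependable rescue.

Less likely, the KSOM has deteriorated since opening, even though the lot is good, or the incubator has drifted. Use a fresh aliquot and independently check for 37°C, 5% CO2 and a full water tray. Cover drops immediately, because 10 microlitres evaporates quickly, and equilibrate for at least four hours.

To confirm, split spare intact embryos, about ten per group, between separate dishes of current KSOM under old oil, current KSOM under new oil, and fresh KSOM under new oil. Eight-cell embryos should answer within a day or two. Arrest only under old oil settles it, while rescue only by fresh KSOM implicates the medium. If everything arrests, try another incubator and batch of dishes, and send us the KSOM lot number so we can check it.

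If you must aggregate before new oil arrives, use 500 microlitres of KSOM without oil in a well-humidified four-well dish.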